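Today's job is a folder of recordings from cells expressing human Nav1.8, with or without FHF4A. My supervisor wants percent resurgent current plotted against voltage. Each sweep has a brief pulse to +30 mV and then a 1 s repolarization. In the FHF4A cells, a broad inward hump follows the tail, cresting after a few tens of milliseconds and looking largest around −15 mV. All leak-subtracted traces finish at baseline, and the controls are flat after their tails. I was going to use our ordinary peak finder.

Is there any reason to distrust a peak this late? There would be with Nav1.9. In that channel, FHF-mediated resurgence peaks at about 2 ms, and the current that builds over tens of milliseconds is probably window current. It persists and appears without FHF, so a peak finder can mistake it for resurgence.

These files are Nav1.8, whose resurgent current normally takes roughly 10–45 ms to peak and is largest near −15 mV. The hump also dies away completely and is missing from the controls. I therefore have no sustained component to separate out, and restricting the search to the first few milliseconds would simply cut off the signal I want.

I'll run the ordinary analysis. For each sweep, I'll exclude the tail, using the controls to see where it ends, and take the largest leak-subtracted inward current over the remainder of the step. Dividing by that cell's peak transient current and multiplying by 100 gives the percentage. Then I'll average across cells at each voltage and send the plot with both groups on it.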